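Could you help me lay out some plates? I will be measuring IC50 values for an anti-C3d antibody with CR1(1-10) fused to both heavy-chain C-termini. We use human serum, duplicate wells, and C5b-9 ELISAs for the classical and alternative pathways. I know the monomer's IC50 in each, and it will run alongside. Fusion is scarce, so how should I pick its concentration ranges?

You will be predicting a two-headed molecule's curve from a one-headed molecule's, and the shift need not equal the number of heads. If targets are packed together, a head that has bound keeps the other within reach of the next target. The advantage can therefore be large in one assay and slight in another.

Your alternative-pathway wells will carry packed C3b, whereas classical convertases form on C4b and seem to offer less advantage. If you simply halved the monomer's IC50 for both, your alternative-pathway series would be centred three- to sixfold too high. A short series could miss the uninhibited plateau, wasting protein on a poorly defined fit.

Expect this fusion to be about 6 to 12 times as potent as monomer in the alternative pathway, probably because it binds C3b with both units, and about twice as potent in the classical pathway. Make two different series, in moles of intact protein. Centre the alternative one near a ninth of the monomer's IC50 in that assay, and the classical one near half of its IC50 there. Eight threefold steps are a reasonable start, extended if either plateau is missing. Keep serum dilution identical for the two proteins on each plate, and report a separate potency ratio for each pathway.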